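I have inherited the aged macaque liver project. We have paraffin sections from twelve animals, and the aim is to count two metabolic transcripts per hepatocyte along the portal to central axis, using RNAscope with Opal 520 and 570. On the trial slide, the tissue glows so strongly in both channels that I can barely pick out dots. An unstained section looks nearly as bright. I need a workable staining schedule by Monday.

I'll photobleach after hybridization and AMP1–3, before the first HRP reagent. Pretreatment would be more convenient, but bleaching then impairs staining, probably because alkali degrades the RNA. Bleaching last could destroy my Opals. The finished amplification trees survive well enough to leave countable dots.

So after AMP3 I'll wash, rinse in PBS, and give the slides 30 minutes on a white lightbox in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS. Thorough water and buffer rinses follow. The evidence is thin and comes from kidney, so I'll first compare control probe counts on bleached and unbleached liver.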